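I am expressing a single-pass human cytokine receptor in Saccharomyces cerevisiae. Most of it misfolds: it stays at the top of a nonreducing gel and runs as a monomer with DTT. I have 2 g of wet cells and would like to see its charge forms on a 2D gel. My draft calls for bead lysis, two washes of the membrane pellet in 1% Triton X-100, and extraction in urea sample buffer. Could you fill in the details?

Remove both Triton washes. They can turn membrane-embedded, disulfide-linked aggregates into larger ones that resist even reducing urea buffer, so your receptor could be discarded with the last pellet.

1. Break the cells in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Preclear at only 800 × g for 5 minutes, since a hard spin removes aggregates too.
2. Collect membranes at 16,000 × g for 45 minutes at 4°C. Leave them unwashed, or rinse in the same detergent-free buffer.
3. Drain, add 1 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature. The DTT is essential, and CHAPS is fine in this mixture.
4. Spin at 16,000 × g for 45 minutes at 20°C. Add ampholytes to 0.5% to the supernatant and focus it.

The evidence for this is limited and qualitative, so check your receptor. Boil the last pellet in 4% SDS with DTT and immunoblot equal proportions of both fractions. Most of the signal should be in the supernatant.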